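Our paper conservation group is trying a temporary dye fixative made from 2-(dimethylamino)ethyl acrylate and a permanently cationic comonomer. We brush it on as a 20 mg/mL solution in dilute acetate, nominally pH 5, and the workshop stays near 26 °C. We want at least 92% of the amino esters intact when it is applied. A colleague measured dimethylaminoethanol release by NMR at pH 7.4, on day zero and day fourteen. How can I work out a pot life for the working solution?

You will need a new time course in the working solution. Correcting your colleague's result tenfold per pH unit would credit the acid with a 250-fold slowdown. For polymers of this family, think instead of roughly sevenfold at the outset and twentyfold later. Two endpoints also miss the rapid early loss. Your charged comonomer, concentration and warmer room could all shift the rates, so even those rough factors need checking.

First verify the pH with polymer present, since it can overpower dilute acetate. Citrate–phosphate may hold better, if your paper tolerates it. At 26 °C, measure the released fraction x straight away, several times that day, and every day for a week or more, rechecking pH.

Graph −ln(1 − x) against time and fit an initial slope k1 and a later slope k2, changing at t1. Your allowance B is −ln(0.92) = 0.083, minus the graph's starting value. With upper confidence bounds for the slopes, pot life is B/k1 if the allowance runs out before t1. Otherwise use t1 + (B − k1·t1)/k2. Test a second pot at that age.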